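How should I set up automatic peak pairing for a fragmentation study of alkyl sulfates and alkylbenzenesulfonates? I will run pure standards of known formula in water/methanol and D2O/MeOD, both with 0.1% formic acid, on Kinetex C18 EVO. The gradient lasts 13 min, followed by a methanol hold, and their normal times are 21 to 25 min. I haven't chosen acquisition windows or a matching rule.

Best answer. Predicting the deuterated masses is the usual headache, but known standards make that simple: these singly acidic compounds keep their anion masses. The harder choice is how far to trust retention across solvents when peaks emerge after the gradient. A fast ramp probably suppresses differences that become visible in an unchanging eluent, though nobody has established the mechanism.

Your whole set emerges after the ramp. A default matching tolerance would report each compound as two unrelated features, and narrow scheduling would miss the deuterated spectra altogether.

On your column, these surfactants, with their polar heads and long apolar tails, can run up to roughly 10 min ahead in D2O/MeOD and gather as sharper peaks near the gradient's end. Make your windows lopsided accordingly. Acquire with an inclusion list from 11 min to past 25 min, and allow partners anywhere from 11 min to just beyond their normal time. Require accurate mass, corresponding fragments and consistent movement along each homologous series. Then plot one set of times against the other, and tighten the windows around the measured positions.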